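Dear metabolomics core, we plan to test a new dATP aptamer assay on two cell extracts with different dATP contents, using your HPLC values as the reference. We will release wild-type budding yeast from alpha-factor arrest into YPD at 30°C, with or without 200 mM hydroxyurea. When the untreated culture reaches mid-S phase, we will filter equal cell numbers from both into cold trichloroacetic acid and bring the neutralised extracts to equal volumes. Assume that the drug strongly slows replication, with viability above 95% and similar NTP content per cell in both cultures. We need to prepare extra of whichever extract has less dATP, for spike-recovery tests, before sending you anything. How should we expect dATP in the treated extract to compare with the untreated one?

You are harvesting both cultures when the untreated cells are in mid-S phase, so your comparator has an expanded nucleotide pool. Yeast held in alpha-factor have low dNTP levels, and ribonucleotide reductase activity rises as they enter S phase. Hydroxyurea inhibits that enzyme, so your treated cells meet the drug before they have built up their supply.

The familiar expectation that hydroxyurea nearly empties the dATP pool fits mammalian cells better than budding yeast. It assumes that consumption continues while supply collapses. In your wild-type cells, forks slow and the checkpoint restrains late origins, reducing demand. The checkpoint also removes the reductase inhibitor Sml1 and induces reductase subunits, supporting some residual synthesis. I would therefore expect an appreciable basal pool to survive.

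Could those responses reverse the order and leave more dATP in the treated extract? That seems unlikely here. The forks are slow because nucleotides are limiting, so any extra supply should mostly be spent on further replication. Checkpoint activation can enlarge pools after DNA damage, but then the reductase is free to work. Yours remains exposed to 200 mM drug, with little time to adapt.

Similar NTP contents do not imply similar dATP, because ribonucleotides are far more abundant and lie upstream of the block. Together with the high viability, they do argue against leakage or general metabolic collapse. Equal cell numbers and final volumes mean that the difference per cell should carry into the extracts, while rapid filtration into cold acid should preserve it.

Prepare extra of the hydroxyurea-treated extract. I expect its dATP to be severalfold lower, perhaps a fifth to a half of the untreated value, but still present at around or somewhat below the G1 level. Keep the time from filtration to acid short and identical, without a drug-free wash that could restart synthesis. I am confident about the direction, and considerably less sure of the ratio.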